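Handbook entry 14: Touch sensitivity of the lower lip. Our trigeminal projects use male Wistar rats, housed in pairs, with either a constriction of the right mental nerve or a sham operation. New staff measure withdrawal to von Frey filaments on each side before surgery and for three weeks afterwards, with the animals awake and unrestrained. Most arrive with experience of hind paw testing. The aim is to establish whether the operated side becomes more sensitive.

1. Train rats for about 12 days to rear and eat biscuit continuously from your fingers. This exposes the chin and stops them investigating filaments. Remove food after snatching, which resembles withdrawal.
2. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Feeding thresholds average roughly 16–32 g, beyond a 15 g paw set. Confirm your range with three baselines, since the supporting evidence is limited.
3. With ethical approval, fast overnight, test in the home cage, then feed. Keep rewards constant, and skip the first postoperative day.
4. Starting at 8 g, press perpendicularly, off the midline, until the filament bends. Count flinches and fast withdrawals only, because slow turning indicates curiosity.
5. Step down after positives and up after negatives, collecting six responses around threshold. Flag nonresponders as 40 g.
6. Calculate grams as 10^(X + 0.20k), where X is log10 of the final force and k is Dixon's tabulated value.
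7. Compare each side with its baseline and shams. The uninjured threshold can roughly double, making an unchanged injured side look hypersensitive.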